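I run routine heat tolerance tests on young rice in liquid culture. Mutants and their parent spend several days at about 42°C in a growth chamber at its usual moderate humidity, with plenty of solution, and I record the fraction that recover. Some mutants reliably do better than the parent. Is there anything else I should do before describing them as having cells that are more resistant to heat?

That description could credit heat-resistant cells for what is really slower drying. Warming from 28°C to 42°C at fixed relative humidity more than doubles evaporative demand, and shoots can dehydrate fatally while their roots stand in solution.

Above all, repeat the test with every genotype in both moderate and near-saturated air. The latter should spare more seedlings, although it limits evaporative cooling. Choose a duration, usually three or four days, that leaves some alive and some dead. Perform three separate experiments with around 50 seedlings per group and a ten-day recovery.

An advantage that contracts in humid air implicates water conservation. Confirm this through stomatal measurements and leaf relative water content, 100 × (fresh weight − dry weight)/(overnight-soaked weight − dry weight), followed for at least 36 hours. Where an advantage persists, examine heat shock protein induction during the first 30 minutes.

Support for this comes from a single cultivar background, so verify the humidity response in yours and log leaf and solution temperatures.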